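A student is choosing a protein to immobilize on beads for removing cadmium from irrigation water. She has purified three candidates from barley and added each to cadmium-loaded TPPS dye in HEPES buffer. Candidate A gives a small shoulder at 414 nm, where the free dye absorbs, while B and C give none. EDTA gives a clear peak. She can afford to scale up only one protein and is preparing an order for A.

**1. Do these spectra justify choosing A?**

They do not. A protein can remove cadmium and then bind the freed TPPS, shifting it to longer wavelengths. Only 18 nm separates free dye from the 432 nm complex, so B and C could be binders whose signal is hidden. The EDTA tube lacks protein and cannot reveal this.

**2. What should she run before ordering?**

She should retest all three with SDS, which suppresses dye–protein binding. She mixes 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, lets the 432 nm band form, and adds SDS to 0.1%. With each candidate at about 0.05 mg/mL, she scans from 400 to 450 nm, seeking growth at 414 nm and loss at 432 nm against a protein-free blank. Lysozyme should stay negative, and each candidate plus EDTA must show the 414 nm peak.

**3. Should the largest new signal decide the purchase?**

It should not, because the test is qualitative and SDS may unfold a candidate. She should confirm hits, and negatives that affect her choice, by calorimetry without dye or detergent.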